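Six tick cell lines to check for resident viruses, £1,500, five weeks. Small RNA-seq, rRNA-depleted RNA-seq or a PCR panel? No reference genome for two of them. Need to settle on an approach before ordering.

I'd use rRNA-depleted RNA-seq. It finds unexpected viruses, assembles well without a host genome, and six libraries should roughly fit your budget, though get the price and turnaround in writing.

1. Extract RNA from one healthy flask per line this week, handling each separately. DNase treat, aim for 1 µg, and keep some back.
2. Confirm that the provider's depletion works on ticks, since mammalian probes can leave a lot of rRNA. Avoid poly(A) selection, which loses many viruses.
3. Order stranded, 150 base paired-end reads, about 30 million pairs per line, with unique dual indexes and delivery within three weeks.
4. Subtract host reads where you can, assemble with rnaSPAdes or MEGAHIT, and search with DIAMOND against a full protein database.
5. Reserve about £200 to confirm hits by RT-PCR. Include no-RT and genomic DNA reactions to identify integrated viral fragments, especially in the two lines without genomes.

Small RNA-seq is better if you mainly want evidence of active replication, seen in ticks as roughly 22 nucleotide siRNAs from both strands. It's also my fallback if nobody offers suitable depletion. It can miss persistent infections in mosquito cells, and whether that holds for ticks is uncertain, so use PCR or RT-PCR for any virus you need to exclude. A PCR panel alone wins only if you care about a short list of known viruses.

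If IDE8 is among your lines, its resident St Croix River virus makes a handy positive control.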